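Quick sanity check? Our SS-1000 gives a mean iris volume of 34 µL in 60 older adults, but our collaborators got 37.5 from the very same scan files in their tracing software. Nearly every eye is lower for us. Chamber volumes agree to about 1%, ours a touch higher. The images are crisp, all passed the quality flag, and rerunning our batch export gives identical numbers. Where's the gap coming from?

Most likely your automatic outlines are leaving out iris tissue that your collaborators trace. The same files rule out acquisition, and identical reruns only show that your export is deterministic. Crisp images and quality flags don't guarantee correct segmentation either. A gap of 3.5 µL, about 9%, is the size of shortfall that uncorrected SS-1000 outlines can produce, though it may vary with software version.

My first suspect is the iris root. Pigment obscures it, so the automatic line tends to stop short, removing a ring of tissue where the circumference is greatest. Next is the pupil margin, which blends into the lens. Less often, the line sits in front of the true posterior surface, where the signal fades through the pigment epithelium.

The chamber result fits too. The software tends to place the angle recess too far back, on the ciliary body, adding a little volume. The close chamber agreement makes a global scaling error unlikely.

The quickest decisive test is to overlay both sets of contours on the same B-scans from five eyes, including the largest and smallest disagreements. Look at the root, pupil margin, back and front separately, and confirm that both are displayed with the same refraction correction. If the lines coincide, compare cross-sectional areas, then the number of meridians and the formula used to turn areas into volume.

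If yours fall short, agree on one boundary definition and correct every radial slice. Extend the iris to the ciliary body junction, the pupil margin and the outer border of the pigment epithelium, move the recess to its true apex, and fix the anterior lens line where needed. Have a second reader check, since tracing is also uncertain at the root, then recompute both volumes. Expect the iris to grow and the chamber to shrink slightly.

If you can't reconcile them, use one method for all 60 eyes, preferably the checked tracings, and report the Bland-Altman bias and limits of agreement. Your chamber readings are probably adequate as they are. A steady offset will barely affect associations, but the iris shortfall varies between eyes, and you shouldn't pool corrected and uncorrected values.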